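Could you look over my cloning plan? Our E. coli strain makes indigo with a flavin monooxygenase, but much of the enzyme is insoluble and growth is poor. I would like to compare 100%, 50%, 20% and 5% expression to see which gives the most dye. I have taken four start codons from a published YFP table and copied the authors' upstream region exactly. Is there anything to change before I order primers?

Yes, order a primer with N at all three start positions instead. Those percentages belong to YFP. On your monooxygenase they could be off severalfold and out of order, even for common starts and with the upstream region copied perfectly.

Check that the pool is evenly mixed, then screen about 100 colonies, which gives a 99% chance of a hit if any three codons would suit. Shortlist by blue color and measure indigo and biomass against your current strain. Sequence, rebuild and retest the best producers, whatever the table says about their codons.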